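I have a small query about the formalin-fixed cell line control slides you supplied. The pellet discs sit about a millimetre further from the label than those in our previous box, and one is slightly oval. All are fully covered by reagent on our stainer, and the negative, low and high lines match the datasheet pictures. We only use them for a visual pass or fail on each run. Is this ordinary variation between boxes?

Yes, that is ordinary variation. Sections are floated onto the glass, so their position can easily differ by a millimetre between boxes. A slightly oval disc usually reflects a little compression during cutting or stretching on the water bath, and neither changes how the cells stain.

What matters for a visual pass or fail is that the discs are fully covered by reagent and that the negative, low and high lines stain as expected. You have confirmed both, so carry on using the box as normal, with no adjustment to the stainer.

If it is a new lot, note the number and keep one of these stained slides as a reference. The low line is the most useful one to compare, as it is usually the first to show a loss of sensitivity.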